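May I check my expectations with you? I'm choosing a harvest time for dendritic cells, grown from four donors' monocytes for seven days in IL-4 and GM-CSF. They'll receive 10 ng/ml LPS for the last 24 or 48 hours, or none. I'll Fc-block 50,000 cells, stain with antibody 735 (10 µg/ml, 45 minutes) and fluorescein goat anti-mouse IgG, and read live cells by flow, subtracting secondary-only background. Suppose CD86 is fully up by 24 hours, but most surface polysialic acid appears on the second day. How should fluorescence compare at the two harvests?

The fluorescence reports mouse IgG retained on live cells, which should chiefly be antibody 735 bound to long chains of alpha-2,8-linked sialic acid. CD86 is a separate maturation marker, so its plateau at 24 hours places no limit on later accumulation of this glycan.

Cross-reaction with another surface structure is one possible source of false signal. However, 735 requires an extended chain of roughly eight or more residues, so ordinary terminal sialic acids and short ganglioside chains are poor ligands. To change the comparison, an alternative ligand would have to be abundant and change markedly on the second day, and nothing here suggests one.

Fc receptor binding of the primary antibody is another possibility, since a secondary-only control does not measure it. The cells are blocked, though, and maturation generally lowers Fc gamma receptor expression, so this is unlikely to create a late rise. Dead cells are excluded, and subtracting each condition's own background handles changes in autofluorescence. Without polysialic acid, all three conditions should stay near background. Loss of staining after endoneuraminidase N treatment would confirm the signal's identity if needed.

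Under the stated supposition, corrected fluorescence should be clearly higher at 48 hours than at 24 hours, with the 24-hour cells at or modestly above the unstimulated level. The fold difference need not match the amount of glycan exactly, because binding also depends on chain length. The 48-hour harvest is the better choice for polysialic acid, even though CD86 will look similar at both times.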